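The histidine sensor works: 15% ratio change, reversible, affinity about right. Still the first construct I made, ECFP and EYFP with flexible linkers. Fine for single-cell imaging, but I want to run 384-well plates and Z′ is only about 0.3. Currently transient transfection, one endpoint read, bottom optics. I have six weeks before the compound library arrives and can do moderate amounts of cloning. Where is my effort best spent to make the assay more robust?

Put most of your effort into cutting well-to-well noise, with a stable cell line and a baseline read before compound addition. If your controls span the full 15%, a Z′ of 0.3 means standard deviations of about 1.75% each, and reducing those to 1.25% gets you to 0.5.

1. Start the stable line now, as it takes longest. Select a pool for about two weeks, sort a narrow band of moderately bright cells, and freeze one large batch. PiggyBac is a good choice, because lentivirus tends to recombine the near-identical ECFP and EYFP genes.
2. This week, read each well before and after addition, and divide the final ratio by the starting one. This cancels much of the fixed variation between wells and may be enough alone. For long incubations, check that vehicle wells do not drift.
3. Reduce background by reading a confluent monolayer in black, clear-bottom plates, in HEPES-buffered saline or medium without phenol red and riboflavin. Subtract untransfected wells in each channel before taking the ratio, optimise focal height, and increase the flash count.
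4. Check that your controls span the sensor's range, since histidine in the medium may leave it partly saturated. Compare depleted cells with cells given a few millimolar histidine.
5. Run one small cloning round alongside, as first constructs usually have room to improve. Try 12 to 24 variants with trimmed linkers and Citrine or cp173 Venus, which are less sensitive to pH and chloride than EYFP. Cross ordinary and circularly permuted donors and acceptors within that set, since permutation changes the angle between them and the best pairing is hard to predict. Doubling the response at the same noise would give a Z′ near 0.65. Recheck affinity and selectivity, and switch only if a clear winner appears by week three.

Keep the last two weeks for full control plates on three separate days, at your screening DMSO concentration, watching for edge effects. If the stable line is late, transfect one bulk batch and freeze it in assay-sized aliquots. If Z′ stalls around 0.4, screen in duplicate. Either way, keep both raw channels so that you can spot fluorescent compounds.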